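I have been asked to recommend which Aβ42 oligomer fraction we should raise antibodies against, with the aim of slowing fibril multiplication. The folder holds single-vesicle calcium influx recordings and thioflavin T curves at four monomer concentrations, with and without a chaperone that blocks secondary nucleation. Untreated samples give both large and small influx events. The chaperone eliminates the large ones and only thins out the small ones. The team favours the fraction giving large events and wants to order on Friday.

My recommendation depends on which fraction comes from fibril surfaces, and the chaperone cannot tell me that. Blocking those surfaces leaves primary production running, so total disappearance makes me suspect that finished oligomers are being neutralised. The large events could be primary, and the partly reduced small ones could be the secondary product we want.

I will count the two classes separately and plot each against fibril mass, comparing reactions at their own half-times. A substantial rise before fibrils accumulate suggests primary formation, while a rise alongside them suggests secondary formation.

Then I need three experiments. I will add about 2% seeds and check that the lag largely vanishes, which should make the secondary class dominate. I will try a chemically unrelated secondary-nucleation inhibitor, which should spare a primary class. Finally, I will add the chaperone to preformed aggregates, where lost activity would show an effect after formation.

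If these agree that the large events are primary, while fibrils multiply mainly by secondary nucleation, that fraction probably contributes little to fibril formation. The order should wait until I know.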